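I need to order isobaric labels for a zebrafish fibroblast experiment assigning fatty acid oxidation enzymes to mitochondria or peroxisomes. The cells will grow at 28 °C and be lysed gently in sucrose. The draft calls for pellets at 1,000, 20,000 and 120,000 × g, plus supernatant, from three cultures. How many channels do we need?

That count depends on how coarsely we sample a continuous process. Particles settling at quite different speeds land together if one wide step is enough to collect both. The jump to 20,000 × g could do that to my two organelles. Twelve channels would cover the draft, yet might leave us believing that pelleting can't distinguish them.

With finer steps it can, probably because sedimentation scales with diameter squared. In one gently lysed human line, it outperforms 8–18% iodixanol for this pair. The picture across laboratories is uneven, and fish cells need their own test.

I'll budget for thirty channels, as one ten-channel multiplex per culture. After a 200 × g clearing spin, we'll take nine pellets at rising force, ending near 120,000 × g, plus supernatant. Before ordering, I'll blot one trial series for mitochondria, peroxisomes, ER and lysosomes, and confirm that my two targets have profiles of their own.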